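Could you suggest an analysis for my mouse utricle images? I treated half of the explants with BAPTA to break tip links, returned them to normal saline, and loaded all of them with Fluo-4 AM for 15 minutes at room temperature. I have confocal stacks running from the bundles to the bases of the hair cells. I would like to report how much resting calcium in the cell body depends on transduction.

Measure only the lower half of each soma. Below the cuticular plate, organelles appear to trap Fluo-4 even after brief, cool loading, and they stay bright when transduction stops. Including them would shrink your effect.

Reslice the stacks lengthwise and draw a box from mid-soma to just inside the basal pole. Divide mean treated intensity by the matched control mean. In chick cochlea this signal roughly halves, but utricle may differ, so plot bundle-to-base profiles first. If puncta pass the midpoint, lower the top edge in both groups.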